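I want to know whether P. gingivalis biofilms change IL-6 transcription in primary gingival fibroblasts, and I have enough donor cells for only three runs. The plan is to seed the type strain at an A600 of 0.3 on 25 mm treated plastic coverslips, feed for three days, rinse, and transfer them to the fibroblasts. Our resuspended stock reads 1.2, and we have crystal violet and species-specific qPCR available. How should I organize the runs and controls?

Settle the seeding density before you thaw any fibroblasts, and expect to use about 0.01. At 0.3, P. gingivalis may form a poor biofilm or none. You could then transfer nearly bare plastic and conclude wrongly that the fibroblasts do not respond. The lighter inoculum establishes well even with daily feeding.

1. Prepare brain heart infusion containing hemin and menadione, and pre-reduce it for 48 hours or longer.
2. Harvest a 48-hour anaerobic culture, give it one PBS wash and take it up in the reduced medium.
3. Multiply the final volume by 0.01 and divide by the measured stock A600. For 24 mL from a stock at 1.2, mix 0.2 mL with 23.8 mL of medium.
4. In a bacteria-only pilot, set this beside 0.003, 0.03, 0.1 and 0.3, using three separately grown cultures. The check matters because the disadvantage of heavy seeding has been noted by just one laboratory, with no established cutoff.
5. Keep the plates static and anaerobic for 72 hours, renewing roughly 75% of the medium daily, and then rinse once gently with PBS.
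6. Select the density by retained crystal violet, corrected for a medium-only coverslip. Use qPCR as supporting evidence, since it also detects extracellular DNA and dead bacteria.
7. If coverage is poor beneath turbid medium, go down in density first. If the medium stays clear, check culture viability and the anaerobic conditions.
8. Grow each fibroblast run's coverslips at the selected density, with extras to stain on transfer day. Repeat the pilot if the strain, medium, plastic or timing changes.

For each run, compare IL-6 transcripts in fibroblasts given biofilm coverslips with those given sterile coverslips that were fed and rinsed identically. Interpret the result only when that batch's extras confirm that biofilm survived the rinse.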